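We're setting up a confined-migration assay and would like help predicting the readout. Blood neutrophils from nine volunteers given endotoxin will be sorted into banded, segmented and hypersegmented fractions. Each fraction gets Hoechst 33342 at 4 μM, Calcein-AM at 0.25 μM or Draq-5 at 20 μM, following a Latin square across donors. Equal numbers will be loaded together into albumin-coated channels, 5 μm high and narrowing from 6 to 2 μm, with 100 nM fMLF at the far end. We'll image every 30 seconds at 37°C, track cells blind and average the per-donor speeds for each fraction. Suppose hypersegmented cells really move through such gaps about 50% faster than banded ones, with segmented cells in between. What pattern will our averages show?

Passing through a 2 μm gap requires a neutrophil to deform its nucleus. Calcein is cytoplasmic, but Hoechst and Draq-5 bind DNA, and 20 μM Draq-5 in particular could alter chromatin and slow cells. That would bias the comparison if one fraction always carried it. Your Latin square gives every fraction each dye in three donors, so dye effects should add scatter and perhaps lower overall speeds without favouring a fraction.

Your averages should therefore show hypersegmented cells fastest, segmented cells intermediate and banded cells slowest, with roughly a 1.5-fold difference between the extremes. Individual donors may depart from that order depending on their dye assignment.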